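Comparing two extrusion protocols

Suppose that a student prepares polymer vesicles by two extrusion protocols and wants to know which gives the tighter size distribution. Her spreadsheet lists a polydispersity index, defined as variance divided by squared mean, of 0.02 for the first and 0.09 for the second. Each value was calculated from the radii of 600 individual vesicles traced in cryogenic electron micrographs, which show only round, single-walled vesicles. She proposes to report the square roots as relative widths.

Her calculation is sound. Taking the square root is unreliable when the index comes from dynamic light scattering, which infers it from slight curvature in an intensity-weighted decay. Such an index can fall below 0.1 for a broad sample and can put similar batches in the wrong order. These indices, however, come from individually measured radii, so the square root equals the standard deviation divided by the mean by definition. She should report about 14% and 30%, describe the first batch as relatively narrow, and prefer the first protocol.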